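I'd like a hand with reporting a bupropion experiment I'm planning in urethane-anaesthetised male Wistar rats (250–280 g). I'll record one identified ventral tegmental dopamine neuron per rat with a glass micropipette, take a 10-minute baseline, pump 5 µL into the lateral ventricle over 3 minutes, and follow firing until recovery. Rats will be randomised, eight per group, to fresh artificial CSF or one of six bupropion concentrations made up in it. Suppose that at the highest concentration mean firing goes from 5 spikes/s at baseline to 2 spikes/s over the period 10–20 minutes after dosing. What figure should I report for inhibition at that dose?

The 5 µL infusion is the detail to weigh, since fluid entering the ventricle could shift the electrode or briefly alter firing. However, an adult rat has roughly a few hundred microlitres of CSF, and your rate of about 1.7 µL/min is comparable to its normal production. Any pressure transient should have subsided well before the 10–20 minute window. Your randomised artificial CSF group also receives the same volume at the same rate, so an infusion effect would be visible there. It is a very unlikely explanation for a sustained fall this large.

Report 60% inhibition from baseline, calculated as (5 − 2)/5 × 100, meaning that firing fell to 40% of baseline. For the final table, calculate each neuron's percentage change and give the mean with its 95% confidence interval (n = 8 rats), which may differ slightly from the figure based on group means. State the dose and time window, and show the vehicle group's change alongside it, with the statistical comparison against vehicle adjusted for the six doses.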